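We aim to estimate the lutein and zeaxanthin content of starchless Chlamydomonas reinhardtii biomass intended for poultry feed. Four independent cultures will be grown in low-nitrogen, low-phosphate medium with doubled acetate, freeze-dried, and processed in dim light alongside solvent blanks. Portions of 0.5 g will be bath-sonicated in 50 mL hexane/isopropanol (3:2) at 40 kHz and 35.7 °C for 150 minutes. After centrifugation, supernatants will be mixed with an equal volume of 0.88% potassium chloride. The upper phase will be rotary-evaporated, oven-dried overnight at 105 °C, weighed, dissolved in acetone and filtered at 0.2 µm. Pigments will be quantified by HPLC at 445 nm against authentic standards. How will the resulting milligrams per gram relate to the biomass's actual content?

If your four cultures agreed, your blanks were clean and your calibration was good, yet the answer was wrong, I would look for a loss that every sample suffered and the standards escaped. The overnight drying at 105 °C is such a step. It suits weighing total lipid, but it leaves lutein and zeaxanthin in a thin film exposed to hot air for many hours. Their conjugated chains isomerise and oxidise under those conditions, and oxidising unsaturated algal lipids accelerate the damage. Dim light does not prevent this. Cleavage products absorb little at 445 nm, while cis isomers may separate from the peaks you integrate.

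For this to be tolerable, losses would need to stay within roughly 10%. I would expect much more, plausibly most of the pigment, although the exact fraction depends on film thickness and time. The extract weight would barely warn you, because these pigments are a small part of an oil-rich residue.

Incomplete extraction or loss during the salt wash could also lower recovery. However, 100 mL of solvent per gram and prolonged sonication are generous conditions, and both xanthophylls should favour the upper phase. Those losses are probably modest beside the oven's, and re-extracting a pellet and lower phase would size them.

Your milligrams per gram will therefore substantially underestimate the biomass's content, and the less abundant zeaxanthin may fall below quantification. Take a measured aliquot of the upper phase before drying, evaporate it under nitrogen at about 30 °C or below with a little BHT, and redissolve it promptly for HPLC. Oven-dry only the remainder for lipid weight, correcting both results for the split. Carry a pigment spike through the revised procedure to check recovery, since no assumed correction factor will rescue the oven-dried values.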